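A comparator that shares the treatment's effect makes that effect look smaller. A fungus with a gene placed under a repressible promoter, for example, may be impaired before any repressor is added. Comparing it with and without repressor then misses part of what the gene does.

Similarly, DMSO and polyethylene glycol, used to dissolve anti-infective drugs, can themselves ease infection and inflammation in mice. A drug judged against these solvents gets credit only for the improvement that remains. Neither baseline is neutral.

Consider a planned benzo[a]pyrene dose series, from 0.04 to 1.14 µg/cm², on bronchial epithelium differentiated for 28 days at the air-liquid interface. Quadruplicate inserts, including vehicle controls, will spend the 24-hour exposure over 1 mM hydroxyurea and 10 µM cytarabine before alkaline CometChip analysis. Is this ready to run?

Again the only reference is a manipulated one, whose own response will be subtracted from the result. The repair inhibitors stand where the promoter swap and solvents stood. By breaking DNA in controls, they can make effective doses appear inactive.

The plan needs a pilot, because differentiated cultures tolerate less repair trapping than monolayers, for unexplained reasons. Omitting the inhibitors can also hide the adducts, so titrate both downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine, which reveals damage from about 0.57 µg/cm². Aim for controls near 20% tail DNA, then run the series with and without inhibitors, each against its own vehicle.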